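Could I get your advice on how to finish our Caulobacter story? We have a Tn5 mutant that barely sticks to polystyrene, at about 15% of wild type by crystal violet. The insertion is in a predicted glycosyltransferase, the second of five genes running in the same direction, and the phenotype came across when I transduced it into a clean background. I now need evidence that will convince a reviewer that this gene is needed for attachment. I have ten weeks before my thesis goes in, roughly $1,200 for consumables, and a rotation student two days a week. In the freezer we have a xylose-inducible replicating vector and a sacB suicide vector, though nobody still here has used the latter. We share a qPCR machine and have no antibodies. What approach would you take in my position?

I would complement the mutant with the glycosyltransferase alone on your xylose vector. Transduction has tied the defect to the insertion, so the reviewer's remaining objection is polarity on the three downstream genes. Rescue answers this only if it doesn't also restore their expression, which the plasmid may do by recombining at the locus, even in every clone.

Check that the vector's marker differs from your Tn5's, then clone the untagged gene with a ribosome binding site and sequence the plasmid. Aim to have strains by week four. Compare wild type and mutant carrying empty vector with three complemented clones, in PYE with 0, 0.03 and 0.3% xylose. Run crystal violet assays on three separate days, normalized to growth. Rescue without xylose is unsurprising, since the promoter leaks.

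Measure a downstream gene by RT-qPCR in those same cultures, and PCR for repair (primers outside the cloned region) and vector-to-chromosome junctions. Rescue with the locus and downstream expression unchanged from the mutant credits your gene.

Have the student build a plasmid carrying the three downstream genes, and another with all four, from week one. Rescue by the downstream set points to polarity, while rescue only by all four suggests that you need both your gene and something downstream.

An in-frame sacB deletion is the fallback, but allow five to six weeks with an untried vector, so build the construct early and start by week four if rescue looks doubtful or the locus has recombined.

This should fit your budget, with enough left for fluorescent wheat germ agglutinin to show whether holdfast disappears and returns. Keep the last two weeks for writing.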